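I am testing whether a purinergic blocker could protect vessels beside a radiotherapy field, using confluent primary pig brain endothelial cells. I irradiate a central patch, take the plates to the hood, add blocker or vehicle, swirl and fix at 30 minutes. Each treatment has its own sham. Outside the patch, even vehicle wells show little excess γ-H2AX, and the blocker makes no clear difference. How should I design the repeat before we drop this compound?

Add the blocker and vehicle before irradiation, then leave the plates warm and completely still, in that same medium, until fixation.

Carrying and swirling may have suppressed the response you hoped to block. Bystander cells appear to keep the signal going by releasing messengers such as ATP, and mixing likely disperses these from the cell surface. A useful drug could then look inactive. Swirled shams cannot expose the problem, as they never had a radiation response.

Map the field with film and choose a scoring band in advance, say 1.5–3 mm outside it. For each treatment, subtract its sham's percentage of positive nuclei. Protection is the vehicle excess minus the blocker excess in undisturbed plates.

The movement effect has little evidence behind it and may differ in pig cells. Check it with separate vehicle plates and shams that you carry and swirl, subtracting their excess from the undisturbed vehicle excess at 30 minutes.

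Any protection could involve the irradiated cells too, because the blocker reaches the whole well.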